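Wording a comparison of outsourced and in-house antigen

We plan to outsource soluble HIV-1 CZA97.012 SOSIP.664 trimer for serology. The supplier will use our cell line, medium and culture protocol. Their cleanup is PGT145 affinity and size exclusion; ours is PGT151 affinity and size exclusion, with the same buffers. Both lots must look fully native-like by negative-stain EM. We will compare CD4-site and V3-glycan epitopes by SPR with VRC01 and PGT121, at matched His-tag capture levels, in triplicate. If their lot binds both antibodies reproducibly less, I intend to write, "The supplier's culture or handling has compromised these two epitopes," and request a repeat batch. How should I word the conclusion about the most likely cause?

Blaming culture or handling requires the lots to be otherwise equivalent, so I need to see whether they are. Cells, medium, protocol and buffers match. The affinity antibody does not. PGT145 recognises the trimer apex, whereas PGT151 recognises the gp120–gp41 interface and depends on complex glycans there. Both select well-formed trimers, but they need not select the same ones.

Does that matter for epitopes elsewhere on the protein? Env is secreted as a mixture of glycoforms and conformations, and each column keeps the portion it binds well. PGT121 depends on glycans around the V3 base, while VRC01 must get past those bordering the CD4 site. If glycan processing or conformation at these sites varies together with the feature being selected, identical harvests could yield lots that bind both antibodies differently. I cannot predict the direction for CZA97.012, but no damage would be needed.

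The EM requirement does not close this gap. It argues against gross misfolding or dissociation, yet cannot resolve glycoforms or subtle conformational differences. Size exclusion should remove most aggregates and fragments without equalising those populations. Matched His-tag capture makes unequal loading unlikely, and triplicates address noise, although they would reproduce a purification bias faithfully. Leached column antibody seems a lesser concern after sizing and EM.

Could the supplier still be responsible? Culture conditions can drift between sites, and shipping can harm protein. But I have no independent sign of either, against one deliberate difference capable of producing the result. A repeat batch through the same column could simply repeat it.

I would write: "The supplier's lot bound VRC01 and PGT121 less despite native-like morphology. The leading explanation is selection of different trimer subpopulations by PGT145 and PGT151; culture or handling damage has not been shown." I am only moderately sure of that cause, but sure that blame is unsupported. I would request the repeat batch with PGT151 purification.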